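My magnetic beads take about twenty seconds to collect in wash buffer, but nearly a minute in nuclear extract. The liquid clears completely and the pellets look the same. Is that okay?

Yes, that's normal. Nuclear extract is more viscous than wash buffer because of its protein, glycerol and residual nucleic acid, so the beads travel more slowly. Complete clearing and matching pellets suggest you're recovering them well.

Give the extract tubes about two minutes on the magnet, keep them cold and use the same timing for every sample. Pipette from the opposite wall with the tube still on the rack. As long as the beads resuspend evenly in the first wash, carry on as you are.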